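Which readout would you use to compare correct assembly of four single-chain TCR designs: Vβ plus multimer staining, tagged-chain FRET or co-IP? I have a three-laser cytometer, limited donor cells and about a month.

I'd use Vβ plus multimer staining. It fits your cytometer and your month, and it asks the most useful question: Vβ shows how much receptor reaches the surface, while multimer shows whether it has formed a binding site. FRET needs tagged constructs and careful controls, and the tags can alter assembly. Co-IP uses many cells and picks up intracellular material that never reaches the surface.

Spend the first two weeks screening in a TCR-negative line such as Jurkat 76, with CD8 added if your receptor needs it. Use the same vector and marker for all four designs, aiming for 20 to 30% transduction so that most cells carry one copy. Include untransduced cells, an irrelevant multimer and the parental two-chain receptor. If the designs use a separate Cα, test each without it, and with an unrelated full-length human α in its place. A lone α has no other partner and overstates mispairing, so judge by the Vβ staining left after adding a full-length β from another Vβ family. Also check that multimer binding holds with α, β and Cα all present.

Stain about 200,000 cells per well with PE multimer for 20 to 30 minutes at room temperature, then add antibodies and viability dye on ice. Check Vβ and CD3 in separate wells too, because antibodies and multimer can interfere with each other. Pretreating with 50 nM dasatinib for 30 minutes at 37°C helps weak multimer staining.

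Compare median multimer signal at matched marker expression, and its ratio to Vβ. Plenty of Vβ with little multimer suggests misfolding or mispairing, while low levels of both suggest poor expression or export. A linker can mask the Vβ epitope, so don't discard a design that binds multimer but stains poorly for Vβ.

Then take the best two into two or three donors, where they must compete with native chains, and run a peptide titration with CD137 or IFN-γ. That also serves as your fallback if multimer staining is too weak to rank them. If time allows for separate-Cα finalists, abolish binding with a CDR3α mutation that spares expression, then add the parental α. Restored multimer binding shows that another chain can replace their Vα. I'd only turn to co-IP, in the cell line with digitonin lysis, to identify a partner chain, or to FRET if you later need evidence of proximity on live cells.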